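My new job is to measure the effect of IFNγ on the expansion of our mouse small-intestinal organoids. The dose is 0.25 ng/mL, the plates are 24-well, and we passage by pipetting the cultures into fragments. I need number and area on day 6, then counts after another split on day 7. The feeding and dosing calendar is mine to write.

Day zero involves physical damage, just where I'd naturally start treating. Recently manhandled cells often underperform, and an added burden can look far worse than it is. I remember that muscle precursors make few fibres when given DNA and polymer just after detachment, possibly because of the combined stress.

My fragments would be similarly exposed. IFNγ in their first feed would reduce establishment, and I'd misreport that as slower expansion, even with vehicle controls.

This dose costs organoids within five minutes of disruption, but not after 90 minutes. My calendar will therefore start with cytokine-free medium for everything. On day 1 I'll count and add IFNγ or vehicle, and on day 3 refresh it. On day 5 I'll restore plain medium, since a fifth day of exposure can drain the stem cells needed for the next split.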